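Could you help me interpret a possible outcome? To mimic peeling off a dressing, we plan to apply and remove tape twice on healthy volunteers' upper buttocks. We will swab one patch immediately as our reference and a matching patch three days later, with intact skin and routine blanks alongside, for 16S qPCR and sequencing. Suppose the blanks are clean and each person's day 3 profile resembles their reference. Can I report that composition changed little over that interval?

Most bacterial DNA on a skin swab comes from the outer layers. Removing them with about 15 strips can leave buttock skin with no detectable signal, so wound studies may need a separate, shallower baseline. That count differs between labs and needs checking locally. Your two strips leave most of those layers in place, so the freshly stripped patch is a reasonable reference. Confirm as usual that the samples exceed your blanks, compare within each person, and report that composition on day 3 was close to that just after tape removal.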